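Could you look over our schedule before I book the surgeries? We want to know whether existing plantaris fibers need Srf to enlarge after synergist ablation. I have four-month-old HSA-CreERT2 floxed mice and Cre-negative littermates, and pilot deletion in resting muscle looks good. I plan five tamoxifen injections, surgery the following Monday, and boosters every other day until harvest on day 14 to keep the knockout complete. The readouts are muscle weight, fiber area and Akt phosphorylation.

Drop the boosters and move the injections earlier. HSA-CreERT2 can be trusted as fiber-specific only while satellite cells are quiescent. Overload makes their progeny differentiate and turn on the actin promoter, so boosters may delete Srf in them too, probably before fusion. If fusion then fails, you could lose over half the growth, with weaker Akt signaling and more fibrosis, and wrongly blame existing fibers.

1. Counting surgery as day 0, inject both genotypes daily on days −18 through −14.
2. Let the drug clear, and give none from surgery through harvest. Two weeks is a precaution rather than a tested optimum. Wait longer if the protein persists.
3. Establish deletion in unoperated muscle. Srf in overloaded tissue may come from progenitors, added nuclei or infiltrating cells, so it does not show that Cre failed.
4. Measure restored Srf within fibers by in situ hybridization. Expect most fibers to receive a progenitor within two weeks, which BrdU in single sections will badly undercount.
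5. Estimate the unrecombined fraction of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle.
6. Sort myogenic cells on days 3–7, including differentiating ones, and test for the deleted allele. Lengthen the washout if you find tamoxifen-dependent recombination. Do this in your own colony, because the evidence for progenitor deletion is indirect and other labs' results are mixed.
7. Judge growth by fiber cross-sectional area, since weight can rise without hypertrophy. Add a day 7 harvest to identify new fibers by embryonic myosin, which is mostly gone by day 14.

Normal growth with substantial re-expression would be inconclusive. In that case, add a separate, continuously dosed group and interpret it as deletion in fibers plus differentiating progenitors. A Pax7-CreERT2 comparison will help separate their contributions.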